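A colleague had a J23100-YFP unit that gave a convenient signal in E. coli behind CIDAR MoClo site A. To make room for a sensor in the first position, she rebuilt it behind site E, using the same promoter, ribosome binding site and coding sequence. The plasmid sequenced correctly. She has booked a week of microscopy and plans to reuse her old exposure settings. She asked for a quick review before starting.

Reusing settings because the parts are identical overlooks the four-base scar, which lies where RNA polymerase contacts DNA upstream of the -35 box. She should expect J23100 to be roughly tenfold weaker behind E, and measure before imaging. If that is too dim, she should return it to A or insert 36 random bases between scar E and the promoter. She should then screen about two 96-well plates by cytometry against the original construct, and retest and sequence the matches. A spacer merely designed to be neutral is an unreliable substitute.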